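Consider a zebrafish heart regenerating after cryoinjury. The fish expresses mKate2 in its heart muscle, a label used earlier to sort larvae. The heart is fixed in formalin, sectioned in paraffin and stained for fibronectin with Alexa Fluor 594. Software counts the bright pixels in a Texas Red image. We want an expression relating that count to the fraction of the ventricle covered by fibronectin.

Start with what emits. mKate2 can survive paraffin processing and fluoresce without antibodies or retrieval. Its excitation and emission peaks, 588 and 633 nm, lie near the dye's 590 and 617 nm, so either can lift a pixel above threshold. Neglecting autofluorescence, we count their union:

Measured area = fibronectin area + bright reporter area − overlap.

Abundant muscle could therefore inflate the answer severalfold. To eliminate the reporter term, stain with Alexa Fluor 647 and verify that unstained sections score nearly zero there. Survival in fish is an extrapolation, so compare DAPI-only transgenic and nontransgenic injured hearts at equal exposure.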